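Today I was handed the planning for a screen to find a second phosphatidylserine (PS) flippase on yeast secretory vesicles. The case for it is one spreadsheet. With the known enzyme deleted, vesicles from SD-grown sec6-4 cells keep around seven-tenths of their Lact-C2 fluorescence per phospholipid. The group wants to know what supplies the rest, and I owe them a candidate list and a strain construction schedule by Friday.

Before choosing candidates, I need to know whether any exposure remains to be explained. Vesicles with no PS still carry probe signal, and in SD this might be two-thirds of the parent's. If so, our remainder is (0.70 − 0.67) / (1 − 0.67), or about a tenth of normal, which could easily be indistinguishable from nothing. If our background is small, the screen has a real target. Evidence for the two-thirds value is too thin to settle this, and a rich-medium value would not apply.

So the first item on my schedule is sec6-4 cho1Δ with our probe. I'll grow it alongside parent and mutant, all in SD plus 1 mM ethanolamine, and work out (mutant − cho1Δ) / (parent − cho1Δ) for several independent preparations. I'm assuming a common background and a proportional response above it, and I expect wide error bars.

If the mutant sits clearly above cho1Δ, I'll draw up candidates. If it matches, I'll advise postponing the screen. If parent and cho1Δ overlap, I'll try rich medium, checking viability, before deciding anything.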